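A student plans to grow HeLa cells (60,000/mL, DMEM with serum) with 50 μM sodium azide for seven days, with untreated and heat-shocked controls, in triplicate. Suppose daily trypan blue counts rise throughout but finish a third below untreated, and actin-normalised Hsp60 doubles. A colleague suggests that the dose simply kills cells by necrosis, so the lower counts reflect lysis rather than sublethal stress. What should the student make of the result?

Necrosis would require a dose that collapses the cells' energy supply. Azide at 50 μM only partly inhibits cytochrome c oxidase, is roughly a hundredth of preservative concentrations, and acts here on HeLa cells that can draw heavily on glycolysis in DMEM. The counts rise throughout, and finishing a third lower amounts to only about 0.6 fewer doublings in a week, which modest slowing readily explains. Lysis would also not itself double Hsp60 relative to actin, whereas living cells responding to mitochondrial stress can. Occasional deaths would not alter that reading. The student should interpret the result as sublethal mitochondrial stress, with slower proliferation and Hsp60 induction.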